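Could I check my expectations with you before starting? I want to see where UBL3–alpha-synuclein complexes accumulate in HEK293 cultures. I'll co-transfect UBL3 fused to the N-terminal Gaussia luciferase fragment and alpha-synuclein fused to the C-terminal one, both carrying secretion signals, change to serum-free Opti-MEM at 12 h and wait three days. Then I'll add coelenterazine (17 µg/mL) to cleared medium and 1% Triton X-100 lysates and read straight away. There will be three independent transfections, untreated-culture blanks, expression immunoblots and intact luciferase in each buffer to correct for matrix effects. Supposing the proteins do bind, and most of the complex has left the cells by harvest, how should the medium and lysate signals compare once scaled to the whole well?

Picture a newly made fusion protein. Its signal peptide sends it into the endoplasmic reticulum, where it meets its partner and the oxidising conditions let Gaussia form its disulfides. Within hours it can be outside. The 12 h medium change discards only early output, and later complexes collect in the Opti-MEM.

Could they fade during that three-day wait? Some may dissociate or stick to plastic, but Gaussia is robust, the assembled fragments help hold the pair together, and fresh complex keeps arriving. With, say, 80% exported, three quarters of that would have to go dark just to equalise the signals, which seems unlikely. Complexes still inside meet Triton at harvest, but Gaussia tolerates it, and your intact enzyme standards should capture most of the buffer effect.

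Might a lone fragment glow? Each lacks much of the functional enzyme, so its light should be near background, far too little to reverse the comparison.

You should therefore see clearly more signal in the medium than in the lysate, after blank subtraction, matrix correction and scaling to each total volume. The ratio should roughly follow the distribution of complex. Because you supplied secretion signals, it describes these constructs rather than native UBL3 or alpha-synuclein trafficking.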